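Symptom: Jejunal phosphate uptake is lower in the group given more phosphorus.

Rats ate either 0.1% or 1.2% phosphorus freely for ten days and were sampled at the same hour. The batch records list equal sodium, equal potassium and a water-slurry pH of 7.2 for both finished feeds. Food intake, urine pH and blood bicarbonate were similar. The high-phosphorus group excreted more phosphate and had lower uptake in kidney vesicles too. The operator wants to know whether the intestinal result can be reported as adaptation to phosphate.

Diagnosis: Nothing is wrong, and the ordinary interpretation applies.

Attribution becomes a problem when phosphorus is raised with NaH2PO4 or KH2PO4 alone. Those salts acidify the feed, which a sodium chloride control cannot imitate. The remedy in that case is to blend monobasic and dibasic salts until the diets agree in pH. It matters especially when intestinal uptake rises, because that response to acidic feeds has not been reproduced with matched feeds. Acidity remains an unproven cause and results vary among laboratories, so anyone seeing such a rise should test both formulations together.

Here, both finished feeds measured pH 7.2. Their cations also agree, and the urine and blood readings give no sign of unequal acid load. There is no need to reformulate or add a group.

Action: Check that the batch records belong to the lots you fed, then compare uptake per milligram of protein as usual, with the rat as the experimental unit. Report reduced jejunal vesicle uptake as adaptation to high phosphate, supported by the expected renal response. Make no claim about paracellular absorption.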